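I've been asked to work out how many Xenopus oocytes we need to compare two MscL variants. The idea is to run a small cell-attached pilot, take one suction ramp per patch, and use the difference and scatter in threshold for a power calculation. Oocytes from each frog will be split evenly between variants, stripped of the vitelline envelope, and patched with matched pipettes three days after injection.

Variation between frogs is the usual worry, but splitting every batch keeps it from favouring either variant.

What bothers me is that every number comes from a membrane's first stretch, with its backing intact. A backing that initially carries the strain can impose its own threshold on whatever sensor sits above it. More replicates would only measure that threshold more precisely.

Oocytes have a substantial actin cortex, so the pilot might understate the difference and tell me to order far too many, or give up. In neurons, early partial MscL responses barely separate wild type from a sensitized mutant, and the gap appears only in full responses after repeated suction, probably as the cytoskeleton yields. For oocytes this is just a suspicion.

I'll make the pilot test it, with about ten ramps per patch, recovery between them, and water-injected controls treated alike. I'll sort coded sweeps, with pressures hidden, into small bursts and large, sharply closing currents, then plot threshold against cycle. If I'm right, full thresholds should settle near those of excised patches. In that case I'll calculate the sample size from each oocyte's mean full threshold, adding enough cells to cover patches that never convert.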